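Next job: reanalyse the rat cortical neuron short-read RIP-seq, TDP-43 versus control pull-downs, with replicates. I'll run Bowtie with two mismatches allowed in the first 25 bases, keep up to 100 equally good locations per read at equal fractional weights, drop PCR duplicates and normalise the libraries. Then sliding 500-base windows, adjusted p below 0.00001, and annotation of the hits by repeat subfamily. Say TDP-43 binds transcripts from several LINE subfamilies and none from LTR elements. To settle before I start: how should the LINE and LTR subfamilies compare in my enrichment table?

Fractional weighting means that a read from one transcribed repeat can be credited to up to 100 copies, some of them silent. To create false LTR enrichment, though, reads from bound LINEs would have to align equally well to LTR elements. These classes are unrelated in sequence, and two mismatches in the seed will not bridge them. LINE reads will be shared among LINE copies, with each read still adding up to one. Background reads are split by the same rule in both pull-downs, so the splitting does not itself raise their ratio. It blurs which copy or close sister subfamily supplied a read, but leaves the comparison between classes intact.

The bound LINE subfamilies should therefore dominate the repeat hits, with many windows passing the cutoff and higher normalised counts in the TDP-43 replicates. LTR subfamilies should have few or no enriched windows, with ratios near one, or a little below if bound RNAs take up much of the TDP-43 library. I'll run the pipeline as planned.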